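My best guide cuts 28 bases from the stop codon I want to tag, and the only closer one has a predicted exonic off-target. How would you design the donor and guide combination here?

I'd keep the better guide. At 28 bases you'll lose some efficiency, but it's usually workable with a plasmid or long single-stranded donor. The main risk is repair that fixes the cut without copying the tag.

- If the cut is upstream of the stop, end the left arm at the cut, then add the remaining codons recoded with synonymous changes, the linker, tag and stop. Recoding removes the intervening homology that lets repair finish early.
- If the cut is in the 3′ UTR, end the left arm just before the stop and start the right arm at the cut. Delete or alter the intervening bases, after checking for regulatory motifs.
- Use arms of 500 to 800 bases for a fluorescent protein. For a small epitope, an oligo with 40 to 60 base arms will do.
- Make sure the donor can't be recut, by destroying the PAM or changing two or three seed bases. Keep clear of splice sites.

Screen with primers outside the arms, and sequence both junctions and the untagged allele, which often carries an indel.

If yields are poor, the closer guide is reasonable with high-fidelity Cas9 protein, especially if its off-target has seed mismatches. Just sequence that site in your clones. It's also worth checking for a nearby Cas12a site, as UTRs tend to be AT-rich.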